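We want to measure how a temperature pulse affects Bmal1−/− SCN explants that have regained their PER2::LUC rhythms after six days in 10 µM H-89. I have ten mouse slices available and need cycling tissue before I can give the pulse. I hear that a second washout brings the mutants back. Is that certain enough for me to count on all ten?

No, it is not guaranteed. After chronic H-89, mutants usually restart only after a second washout, unlike wild types, which recover immediately after the first. However, "usually" reflects what has been seen in traces and is not a measured success rate, so keep your sample size and pulse date flexible. Do plan on both washes. Move slices that remain arrhythmic into new dishes of drug-free medium, trying a gap of three to seven days. Record for a further week, then pulse those showing repeated peaks, even if their spacing is irregular.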